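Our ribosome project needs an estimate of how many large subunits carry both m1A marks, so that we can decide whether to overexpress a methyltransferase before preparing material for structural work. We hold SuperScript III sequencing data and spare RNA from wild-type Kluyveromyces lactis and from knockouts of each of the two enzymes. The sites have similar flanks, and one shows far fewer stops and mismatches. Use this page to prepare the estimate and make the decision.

A methylated molecule can yield a perfectly normal read, because reverse transcriptase sometimes inserts the correct T opposite m1A. How often it does so varies by site, even when flanks are similar. Treating signals as occupancies could therefore lead you to boost a site that is already well methylated.

1. Calculate s = a + (1 − a)m at each site, so that stops and mismatches both count. Here a is the fraction of reads covering the 3′ neighbour that end there, and m is the mismatch fraction among reads covering the site.
2. Confirm that the appropriate knockout removes the signal, and correct for what remains. Other modifications can mimic m1A.
3. Record occupancy as between s and 100%, assuming stopped and read-through cDNAs are recovered equally. **Do not choose an enzyme yet.** The weaker site may be the more methylated one. Deeper sequencing cannot decide this, and slopes from matching oligonucleotides may not hold in native rRNA.
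3. Obtain an independent measurement by purifying the large rRNA from aliquots of the sequenced preparations and running nucleoside LC-MS with an isotope-labelled internal standard. Moles of m1A per mole of RNA equal (m1A/A) times the adenosines per molecule.
4. Take each site's occupancy from the knockout that retains it, because digestion erases position. Check that the values sum to the wild-type total, allowing roughly 10% error.
5. Use these occupancies, f₁ and f₂, for the estimate. The doubly marked fraction lies between max(0, f₁ + f₂ − 1) and the smaller occupancy. It equals f₁f₂ if the marks occur independently. Consider overexpression only where measured occupancy falls short of your needs.
6. Save s/f as each site's detection probability, for semi-quantitative checks of that site under the same protocol.

Evidence for unequal detection is narrow and supplies no general correction factor. Comparing your two s/f values checks it in your material. Recalibrate whenever the enzyme or conditions change.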